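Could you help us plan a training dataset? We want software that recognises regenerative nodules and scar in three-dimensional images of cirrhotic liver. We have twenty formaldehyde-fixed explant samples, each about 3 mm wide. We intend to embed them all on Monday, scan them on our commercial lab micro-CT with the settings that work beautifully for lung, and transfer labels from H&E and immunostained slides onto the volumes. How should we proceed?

Your settings were proven on lung, and a scanner that resolves lung may show little inside liver. Labels cannot teach software boundaries that the images lack.

Embed just one narrow, unstained core on Monday. Give it a long scan with drift correction and phase retrieval, then compare it with its own stained sections. Wax can deliver cellular detail, but outcomes differ among labs, so let that check decide.

If contrast is too low, freeze-dry the others, after rehearsing on trimmings. Air-filled spaces make septa and sinusoids visible without dye. Acidify with acetic acid, rinse in phosphate-buffered saline and then ultrapure water, dehydrate with ethanol, snap-freeze and lyophilise. Scan them firmly mounted in dry, sealed holders, then rehydrate and paraffin-embed for your H&E and immunostains.

Pieces may retain just 30% or so of their volume, about two-thirds in length, with their organisation largely conserved. Transfer labels using vessel landmarks and deformable registration, since re-embedding alters shape again. Few antigens have been verified, so test each of yours against adjacent, normally processed tissue before annotating.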